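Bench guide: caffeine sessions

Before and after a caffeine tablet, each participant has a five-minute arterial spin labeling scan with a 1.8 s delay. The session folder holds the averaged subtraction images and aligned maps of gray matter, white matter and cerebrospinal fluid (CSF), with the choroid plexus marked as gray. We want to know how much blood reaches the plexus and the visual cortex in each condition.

Each subtraction image records tagged water wherever it went, including into CSF. Fitting just two tissues leaves cortex some 10% too high and plexus some 30%.

1. Solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF over 5×5 blocks, taking each p from the maps, to separate out the fluid's contribution.
2. Quantify flow from mGM only. Arterial signal leaks into mCSF, making it unusable for blood–CSF exchange.
3. Remove the last term once and see whether values rise beside fluid spaces, because those percentages are only provisional guides.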